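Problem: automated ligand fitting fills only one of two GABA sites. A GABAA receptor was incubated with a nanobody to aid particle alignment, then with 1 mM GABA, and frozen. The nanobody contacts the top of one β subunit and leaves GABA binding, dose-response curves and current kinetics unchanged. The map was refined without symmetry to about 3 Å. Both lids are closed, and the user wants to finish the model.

A site can plausibly stay empty at saturating agonist when a potentiating binder is added first. By favoring the agonist-bound conformation, such a binder may shut the pocket of a subunit it touches before agonist arrives. This nanobody, however, is functionally silent. It shows no preference for the activated state, so adding it first gives no reason to expect a shut, empty pocket. Expect both sites to be occupied and handle this as an ordinary fitting problem.

Open the map and inspect the skipped pocket by eye, since automated searches can miss a ligand as small as GABA at this resolution. Use the contour at which the fitted GABA is clear, and compare the surrounding aromatic side chains at the two sites. If the skipped region is blurrier, adjust the sharpening or run a local refinement. Place GABA by hand where the density supports it, refine, and check its contacts and its appearance in both half maps. Report any weak density as such. The mixing order does not call for new grids.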